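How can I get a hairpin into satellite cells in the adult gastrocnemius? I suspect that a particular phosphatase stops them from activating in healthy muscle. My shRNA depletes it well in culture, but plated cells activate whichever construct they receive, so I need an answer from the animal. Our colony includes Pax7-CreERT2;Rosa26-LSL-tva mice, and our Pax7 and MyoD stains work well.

People usually injure the muscle to help retroviral infection, but that triggers the very activation you're measuring. Concentrated RCAS, given repeatedly by tail vein, can transduce enough cells without damage.

Inject your mCherry-tagged hairpin virus on days three, four and five after tamoxifen, and collect muscle three weeks later. Compare it with scrambled virus, whose labeled single cells should exceed 95% Pax7+ and stay below 5% MyoD+. Escape from quiescence appears as extra MyoD and a higher ratio of labeled fibers to labeled single cells. Success varies between labs, so test your labeling efficiency first.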